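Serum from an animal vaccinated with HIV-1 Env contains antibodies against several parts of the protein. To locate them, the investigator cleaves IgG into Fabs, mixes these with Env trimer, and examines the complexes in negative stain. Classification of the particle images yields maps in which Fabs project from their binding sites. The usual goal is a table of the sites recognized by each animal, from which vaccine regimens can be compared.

Build this table from at least two trimers per animal: the immunogen itself and a relative that was absent from the regimen. Although the immunogen ought to bind every antibody it elicited, its maps do not necessarily display them all. Responses to conserved gp41 sites may emerge only on the relative, even when an entire group looks negative on the immunogen.

The relative should be stable and native-like, preserve the sites of interest, and react with the sera by ELISA. Roughly 85% amino acid similarity is a reasonable starting point, although no optimum is established. Incubate 15 µg of each trimer separately overnight with 0.5–1 mg Fab, isolate the complexes by size exclusion, and image all samples to similar depth.

Record epitopes and trimer disassembly for each pairing. Merge each animal's two lists, since apex and other gp120 responses may appear only on the immunogen. Compare regimens on both the separate and merged lists, treating the latter as minimums.

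Support for this practice is still limited, so verify important negatives with epitope-mutant binding assays. One trimer may suffice when only dominant responses matter.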